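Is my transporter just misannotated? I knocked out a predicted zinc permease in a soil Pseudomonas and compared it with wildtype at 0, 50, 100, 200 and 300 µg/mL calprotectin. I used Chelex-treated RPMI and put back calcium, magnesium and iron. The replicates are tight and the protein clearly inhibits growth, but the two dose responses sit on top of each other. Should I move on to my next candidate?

Most people keep both zinc and manganese scarce, as you did, but that can hide a real defect. Calprotectin binds both, and no zinc permease can cure manganese starvation, so wildtype stalls too.

Rerun every dose with 25 µM manganese in the wells, still adding no zinc, and treat that as your main experiment. Your highest dose ties up only 300/24, or 12.5 µM. A true uptake mutant should now trail wildtype unless you supply zinc. Success differs between labs, so first try a small run, including manganese without calprotectin to check tolerance.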